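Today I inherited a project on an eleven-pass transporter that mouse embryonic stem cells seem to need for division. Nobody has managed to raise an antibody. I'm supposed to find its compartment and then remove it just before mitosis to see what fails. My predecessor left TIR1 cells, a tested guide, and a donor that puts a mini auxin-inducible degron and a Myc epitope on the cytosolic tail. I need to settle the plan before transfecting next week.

Above all, I should make a second donor with Myc alone and let that knock-in name the compartment. A tail that tolerates an epitope may not tolerate a degron. The larger fusion could pile up beside the nucleus, giving me a convincing Golgi picture, while a barely visible remainder does the job elsewhere. Good colonies and signal loss in auxin would give me no warning.

Both transfections can happen on the same day. I'll just remove the degron from the existing donor, preserving its arms, linker and untranslated region, and use the same guide and cells.

Once I have clones, I'll map the Myc-only signal against organelle markers in interphase, mitosis and cytokinesis, since a division protein might reach its site only briefly. Beside those coverslips I'll stain degron cells that have never seen auxin, with endoplasmic reticulum and Golgi markers on both sets. My per-cell score will be signal inside a marker mask divided by total signal, both corrected for background. A gap between lines counts if it exceeds the scatter between clones. I'll also expose longer to find any weak, properly delivered population.

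Next comes a shared blot. After accounting for the degron's mass, different ratios of long to short forms would hint that processing has changed.

In a disagreement, Myc alone gets the benefit of the doubt until I've tagged another position. I'll want that confirmation especially if it too stains early secretory compartments. Support for this worry is thin, and I can't say how common it is in mouse cells.

Even if misplaced, the fusion remains useful provided untreated cells behave normally, degradation is efficient, and a copy without the degron rescues division. I'll verify the defect by siRNA. If those checks fail, I'll relocate the degron or deplete another way. Any molecular profiling will include untreated fusion cells and parents given auxin, because healthy appearance can hide biochemical changes.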